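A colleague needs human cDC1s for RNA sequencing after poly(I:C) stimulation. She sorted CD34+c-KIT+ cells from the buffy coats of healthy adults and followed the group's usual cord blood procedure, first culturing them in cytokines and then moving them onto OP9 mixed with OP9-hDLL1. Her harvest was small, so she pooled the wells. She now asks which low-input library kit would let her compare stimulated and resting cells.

I would repair the culture before changing kits. Progenitors from unmobilized adults often respond poorly to both steps she borrowed. She should drop the preliminary expansion and replace parental OP9 with human bone marrow mesenchymal stromal cells, three per OP9-hDLL1 cell. Both feeders need irradiating and plating a day before she adds 1,000 progenitors per well with differentiation cytokines. Within three weeks, growth should approach a hundredfold, giving about tenfold more live cells and better cDC1-like enrichment. Not every laboratory finds this, so she should test it beside her existing feeders before booking sequencing.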